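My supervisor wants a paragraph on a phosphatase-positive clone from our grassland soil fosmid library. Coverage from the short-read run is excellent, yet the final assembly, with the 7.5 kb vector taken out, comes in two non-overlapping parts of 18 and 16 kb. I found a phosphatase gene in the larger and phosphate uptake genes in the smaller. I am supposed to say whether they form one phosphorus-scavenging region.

Two parts like these can arise when assembly stalls inside one insert, or when ligation strings together vector, one soil fragment, another vector and a second fragment. In the latter case, short reads pile onto a single vector sequence, which our pipeline then throws away. My 34 kb would package either way, at 41.5 or 49 kb, given limits of about 38 and 52 kb. These genes could belong to different species.

I will restreak and look at untrimmed reads. Four ends touching vector instead of two, and median vector depth about double the insert's, would hint at two inserts. Those are untested expectations, so my conclusion will depend on long reads that traverse each backbone into unique DNA on both sides, assembled with vector kept. Cutting only once per backbone should then release one fragment per vector copy, together matching the circle's size.

A direct join would support one region. Separate inserts would need separate taxonomy, and subcloning to place the activity. Today's paragraph will give both possibilities and say that linkage has not been established.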